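What can get lost inside an overall figure?

The Canadian FRAX calculator predicts fracture risk, but records earlier fractures only as yes or no. People with several old breaks share a category with people who had one, so their extra risk is understated.

In blood vessel lining cells, the protein DLC1 can block activation of the signalling protein Rho at the bottom membrane. Whole-cell assays miss this because active Rho elsewhere fills the sample. Both measures blend a distinctive minority into a larger crowd.

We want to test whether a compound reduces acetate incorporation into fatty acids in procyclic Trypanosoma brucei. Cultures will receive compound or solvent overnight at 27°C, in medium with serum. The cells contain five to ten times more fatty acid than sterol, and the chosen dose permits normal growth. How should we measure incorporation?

The target is again a small share of a total, whose unaffected remainder will flatten any difference.

| Case | Hidden part | Surrounding bulk |
|---|---|---|
| FRAX | Repeated fractures | Single fractures |
| DLC1 | Bottom membrane | Remaining cell |
| Lipids | New fatty acids | Old and scavenged ones |

With overnight 13C, even untreated fatty acids stay at background while endogenous sterols become enriched, so a good inhibitor could be discarded. Untreated cells actually incorporate similar amounts into both classes, and the bigger pool probably conceals its share.

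Chromatography cannot sort one fatty acid by origin, so change the tracer. Incubate 10^8 cells for 16 hours in 5 ml with 4 mM acetate and 10 µCi of [1-14C]acetate. Extract, transesterify, separate the classes by thin-layer chromatography, and compare fatty acid radioactivity per cell between treatments.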